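# An unchanged affinity with uracil does not rule out recognition of a thymine methyl

When you remove one chemical group from a protein's DNA site, affinity can stay nearly the same while the complex changes. This happens with purified phage 933W repressor on a synthetic operator made of two symmetric half-sites. Replacing one conserved thymine in one half-site with uracil, which removes only the C5 methyl, weakens binding only slightly. Yet when the protein binds, that half-site becomes extremely hypersensitive to cleavage by DNase I, while the other is protected. Without protein, the thymine and uracil duplexes are cleaved much alike.

At the same position, replacing T:A with C:G weakens binding more than fivefold. Adding the methyl back as 5-methylcytosine restores full affinity and gives a nearly normal footprint. The usual test, comparing dissociation constants (Kd) for thymine and uracil alone, therefore misses both the altered complex and the position's sensitivity to a methyl.

Kd reports net binding energy, so opposing changes can cancel. One possible explanation is that losing the methyl lets the protein distort the uracil-containing DNA and recover the energy elsewhere. Alternatively, the methyl may contribute little in the native T:A pair and merely offset a separate penalty of C:G.

When uracil has little effect and your conclusion depends on the methyl, measure Kd side by side for duplexes carrying C:G and 5-methyl-C:G at that position. Clearly tighter binding with the methyl reveals sensitivity that uracil missed. This supports methyl recognition without proving direct contact, because methyls also affect base stacking and DNA shape.

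A workable way to look for an altered complex is DNase I footprinting of the thymine, uracil and methylcytosine duplexes. Label each at one end of one strand, and digest it both without protein and with saturating protein. If only one half-site is changed, protection of the other confirms that the protein is bound. Differences between duplexes that appear only with protein then indicate an altered complex, whose Kd cannot be assumed to isolate the methyl's native contribution.

This behavior occurs at one position in one protein's site, on linear DNA in vitro at 25 °C and 50 mM salt. How often it occurs elsewhere isn't established. Comparing thymine with uracil alone is fine if you only need to know whether the substitution changes affinity. By default, report a nearly unchanged Kd as little net effect on affinity, and treat methyl recognition as unresolved.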